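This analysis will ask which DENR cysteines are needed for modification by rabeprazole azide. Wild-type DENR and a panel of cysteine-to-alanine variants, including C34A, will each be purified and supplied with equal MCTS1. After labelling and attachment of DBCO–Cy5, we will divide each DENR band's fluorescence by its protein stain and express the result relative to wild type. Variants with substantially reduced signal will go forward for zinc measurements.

The comparison requires capped free thiols. Otherwise even wild-type DENR gives a faint, spread-out band, with label on MCTS1, making losses in the variants hard to judge.

Reactions will contain 1 mM N-ethylmaleimide (NEM), added with 2 µM probe, for 10 minutes at room temperature. Although NEM reacts with cysteines, the zinc site still takes up probe, and its band becomes more intense and distinct. That improvement is qualitative so far. We will click with 1 µM dye for 2 hours and use non-reducing gels.

Early NEM has not been shown to outperform an immediate quench. Before running the panel, we will therefore compare wild type given NEM before, with or directly after the probe, or none, each beside a dye-only control. C34A should be nearly blank under the chosen conditions. A dim variant may have lost its zinc site, so dimness alone will not identify the modified residue.

If early NEM gives the brighter, cleaner wild-type band, every variant will receive it early. Failing that, all will be quenched directly after labelling.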